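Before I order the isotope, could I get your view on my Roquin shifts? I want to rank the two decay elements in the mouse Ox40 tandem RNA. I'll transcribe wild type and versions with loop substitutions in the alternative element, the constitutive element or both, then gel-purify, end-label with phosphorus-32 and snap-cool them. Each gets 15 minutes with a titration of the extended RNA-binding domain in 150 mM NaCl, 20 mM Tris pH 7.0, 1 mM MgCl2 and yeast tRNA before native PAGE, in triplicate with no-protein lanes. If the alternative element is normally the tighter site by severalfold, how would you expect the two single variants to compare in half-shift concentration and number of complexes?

I'd expect the variant with the mutated alternative element to need severalfold more protein for a half-shift than the variant with the mutated constitutive element. Each should give one main specific complex.

Each single variant reports on the site you left intact. Spoil the constitutive loop and the tighter alternative site remains, so the half-shift should stay close to wild type, perhaps slightly higher. Spoil the alternative loop and only the weaker site is left. If, purely for illustration, the sites were independent with dissociation constants of 50 and 250 nM, the variants would half-shift near those values, and wild type would lose half its free RNA at roughly 40 nM. That assumes the RNA is well below those concentrations, which is easy with phosphorus-32. Wild type should also show a second, slower complex as the weaker site fills.

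I do wonder about the extended domain's second surface, which binds double-stranded RNA, since loop substitutions leave the stems in place. To obscure the ranking, though, that binding would have to rival loop recognition despite the competing tRNA. Both variants keep the same stems, and your double mutant will reveal that background, probably as weak shifting or smearing at the top of the titration.

So I'd order the isotope. Fit the loss of free RNA across the titration, and triplicates should comfortably resolve a severalfold difference.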